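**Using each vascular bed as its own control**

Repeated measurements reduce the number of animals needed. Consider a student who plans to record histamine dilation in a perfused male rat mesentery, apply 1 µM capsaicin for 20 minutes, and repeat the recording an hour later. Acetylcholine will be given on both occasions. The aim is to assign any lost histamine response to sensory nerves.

Pairing cannot separate nerve desensitization from endothelial change. Capsaicin liberates calcitonin gene-related peptide, which almost extinguishes acetylcholine-evoked nitric oxide within the hour. A substitute prostanoid makes the two acetylcholine responses look alike.

Add time-matched vehicle beds. At the second time point, test both groups with 100 nM acetylcholine for one minute, after 15 minutes of maintained 10 µM indomethacin and contraction with 70 mM KCl replacing sodium. Equal percentage relaxation supports the neural reading. If capsaicin reduces it, obtain capsaicin-free confirmation, such as surgical denervation with phenol, before attributing histamine's action to nerves.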